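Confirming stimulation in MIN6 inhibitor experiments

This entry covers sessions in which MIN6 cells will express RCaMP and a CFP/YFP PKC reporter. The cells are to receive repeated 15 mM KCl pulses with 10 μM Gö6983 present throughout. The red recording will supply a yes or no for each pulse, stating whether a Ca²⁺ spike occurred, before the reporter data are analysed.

1. Read the inhibitor label. H89 flattens RCaMP in KCl-pulsed MIN6 cells despite continuing spikes, and requires parallel YC-Nano50 imaging. This protocol uses 10 μM Gö6983, under which RCaMP detects the spikes.
2. Prepare only the usual reporter dishes, because establishing that spikes occur needs no second indicator here.
3. Add Gö6983 before stimulating and replenish it with each wash, to keep exposure constant.
4. Mark each pulse's spike directly from RCaMP, and proceed to the PKC analysis.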